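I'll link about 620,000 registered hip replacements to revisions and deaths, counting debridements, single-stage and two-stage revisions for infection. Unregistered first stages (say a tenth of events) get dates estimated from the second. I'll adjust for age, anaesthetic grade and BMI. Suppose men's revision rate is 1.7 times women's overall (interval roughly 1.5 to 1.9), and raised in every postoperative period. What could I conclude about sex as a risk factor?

Time-to-event methods were developed for cohorts with clear starting points, dated events and known follow-up. They rely on events being captured and timed comparably across groups. A linked joint registry largely has these properties, with the unregistered first stages as the exception.

Those patients might differ from the rest, making their estimated dates systematically wrong. However, their revisions are still counted through the second stage, and their sex is known. An error of weeks or months can move an event between adjacent periods, but barely changes total follow-up. It cannot readily produce an excess in every period. Even if men and women contributed the uncertain tenth very unevenly, removing it would leave a clear excess.

Death is another consideration, since men tend to die sooner. Linkage ends their follow-up at death, so the rates properly describe patients still alive and unrevised. Mortality matters mainly when converting these rates into cumulative risks.

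Male sex can therefore be reported as a risk factor for revision for infection, with a rate about 70% higher (roughly 50–90%), independent of age, anaesthetic grade and BMI, and elevated throughout follow-up. This association does not identify a biological or behavioural cause, and applies to surgically treated infection.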